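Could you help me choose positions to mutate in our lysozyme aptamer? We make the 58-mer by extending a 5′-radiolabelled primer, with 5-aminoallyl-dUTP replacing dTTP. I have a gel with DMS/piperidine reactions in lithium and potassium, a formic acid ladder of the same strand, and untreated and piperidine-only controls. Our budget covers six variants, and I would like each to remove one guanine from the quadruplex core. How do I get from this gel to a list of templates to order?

Each band arises when piperidine breaks the strand at a damaged residue n, leaving a labelled fragment of n−1 nucleotides. Aminoallyl-dU (X), unlike thymine, yields such fragments in both of your reactions. Every X counted as guanine would push later assignments one guanine toward the 3′ end, so you could order the wrong mutants.

1. List every A, G and X for the ladder, and every G and X for the DMS lanes.
2. Anchor the numbering on a distinctive cluster, because short fragments may be missing. Confirm that gaps fall at C and any unmodified T.
3. Use the sequence to separate G from X among the shared bands.
4. Subtract background, normalise to total lane signal, and calculate protection at guanines only, as 1 − (potassium intensity / lithium intensity).
5. Choose six strongly protected guanines spread across the tracts. Keep a tract in consideration even if a neighbouring X stays dark.

Cleavage at X rests on limited, qualitative evidence. If any position is doubtful, probe a thymine version before ordering, since it should lack the X bands.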